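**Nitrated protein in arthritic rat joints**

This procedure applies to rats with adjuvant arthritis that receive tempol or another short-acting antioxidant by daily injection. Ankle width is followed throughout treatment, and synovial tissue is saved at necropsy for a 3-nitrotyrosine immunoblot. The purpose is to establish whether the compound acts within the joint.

1. Plan necropsy around the last injection, starting with a 30-minute interval. In inflamed mouse skin, tempol lowers nitrotyrosine that quickly, yet the signal returns within a day despite continuing benefit. Next-morning tissue may therefore conceal drug activity.

2. Pilot that interval alongside one of several hours and one just before the next dose is due. The skin evidence is slim, and rat joints or other compounds may behave differently.

3. Measure ankles before the terminal dose, so that acute effects cannot influence the swelling data.

4. Inject drug and vehicle animals in staggered order, and freeze synovium immediately after euthanasia. Unequal delays could blur a brief response.

5. Extract with 2% SDS and protease inhibitors, load about 50 µg, and normalize total lane intensity to a loading control. This captures the many proteins that become nitrated.

6. Require arthritic vehicle tissue to exceed healthy tissue, since there must be an elevation to suppress.

7. Report each drug-versus-vehicle comparison with its interval, because a late negative result cannot exclude earlier action.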